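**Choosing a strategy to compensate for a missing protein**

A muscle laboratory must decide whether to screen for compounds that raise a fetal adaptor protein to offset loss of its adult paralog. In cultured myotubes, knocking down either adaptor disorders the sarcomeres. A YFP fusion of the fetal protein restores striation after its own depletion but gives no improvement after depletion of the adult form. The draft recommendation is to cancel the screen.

The compounds would raise native fetal protein, whose ability to compensate has not been tested. Attaching YFP may reduce activity or partner binding by an amount that is harmless in the protein's normal role but decisive in a borrowed one. Even perfect self-rescue therefore cannot justify cancellation.

Base the decision on an untagged rescue. Build knockdown-resistant versions of both adaptors in vectors that make free YFP. Test these, the fusion and empty vector in both depletions, check abundance by immunoblot, and score striation relative to normal and unrescued myotubes.

If the untagged fetal adaptor repairs loss of the adult one, the screen retains its rationale. Record the expression level, because compensation is established only at that dose and for that readout. If it is plentiful and repairs its own loss, yet fails where the adult construct succeeds, cancellation has experimental support.

Evidence for such tag effects is limited and gives no dependable odds for this pair. Until the comparison is made, the recommendation should say that compensation remains unresolved.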